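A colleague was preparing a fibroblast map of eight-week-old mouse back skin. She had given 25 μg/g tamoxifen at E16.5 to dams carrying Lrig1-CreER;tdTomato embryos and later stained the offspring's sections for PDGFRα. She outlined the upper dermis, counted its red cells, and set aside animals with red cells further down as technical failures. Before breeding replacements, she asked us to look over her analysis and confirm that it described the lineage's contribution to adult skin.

The excluded animals should go back into the analysis. Her rule assumes that the upper Lrig1+ and lower Dlk1+ lineages yield neatly separated traces. With efficient recombination, however, Lrig1-CreER label reaches a whole layer deeper. She may have selected for poor induction, and her outline omits part of the labelled territory. We recommended five steps.

First, she should determine labelling efficiency in a pilot litter under her own conditions. Her dose and reporter can give efficient induction, but do not guarantee it.

Second, she should write down the appropriate expectation. A sparse trace appears mainly in arrector pili and dermal papilla. An efficient one covers these and the papillary dermis, accumulates in the dermal sheath, and includes reticular fibroblasts. The adipocyte layer should be largely dark, with an occasional red Sca1+ cell. Whether the deeper label reflects weak Lrig1 expression at induction or later mixing is unknown.

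Third, she should recount the full skin thickness, calculating for every compartment in every mouse:

Labelled fraction = tdTomato+ PDGFRα+ cells / all PDGFRα+ cells.

Sheath cells need their own tally, or they will inflate the value between follicles. Mature adipocytes must likewise be counted apart from neighbouring stroma. Uninduced mice of the same genotype provide the test for leakiness.

Fourth, she should stain the deep cells for Sca1. Dlk1 protein is absent at this age, and CD26, though papillary in newborns, now marks most reticular fibroblasts. Samples should share a hair cycle stage, since current Lrig1 expression goes from rare in telogen to nearly half of fibroblasts in anagen.

Fifth, any claim of separate lineages needs a complementary Dlk1-CreER induction at E16.5, which should label only lower dermis in adult telogen skin. Any later treatment experiment needs identically induced vehicle controls.

These expectations come from limited adult material without a controlled dose series, so her own counts must establish how much reticular label is normal.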